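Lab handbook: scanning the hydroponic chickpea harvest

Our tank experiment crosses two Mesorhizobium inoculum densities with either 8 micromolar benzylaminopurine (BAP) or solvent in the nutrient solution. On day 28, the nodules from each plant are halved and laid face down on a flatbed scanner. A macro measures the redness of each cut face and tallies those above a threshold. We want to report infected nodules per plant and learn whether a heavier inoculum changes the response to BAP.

Use the scanner for total counts, and decide infection under the microscope. BAP is a cytokinin that can make chickpea form pseudonodules, which contain no rhizobia yet can turn pink inside by three to four weeks. The macro would accept these and inflate the BAP counts, however accurately it measures redness.

1. Run separate reference tanks with BAP alone and with inoculum plus solvent. These show what uninfected and infected tissue look like. Include a solvent-only tank to reveal contamination.
2. Count every nodule-like structure. If you cannot section them all, draw a random sample from each plant before scanning, so that colour cannot influence selection.
3. Embed in 3% agarose and cut 100 micrometre vibratome sections through the centre, where infected cells lie. Pink specimens need this as much as pale ones.
4. Stain with 0.05% toluidine blue at pH 4.4. Set the timing on the references so that the two tissues are distinguishable.
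5. Score large central cells with dark purple contents as infected. Score a structure as uninfected if several sections show only smaller cells with clear interiors. Ignore stained walls and peripheral vascular bundles, since both kinds can have them. Log decayed material as unscorable.
6. For sampled plants, multiply the total count by that plant's infected fraction. Never borrow another treatment's fraction, because the mixture may differ.
7. To verify that pseudonodules lack rhizobia, surface-sterilise about ten from different plants in 1% sodium hypochlorite for five minutes. Rinse, crush and plate on rhizobial medium at 28°C, with true nodules as a positive control. Test isolates for nodulation on sterile-grown chickpea without cytokinin, since unrelated bacteria may grow.

Evidence for the pink colour is limited and qualitative, and error rates under BAP plus inoculum are unknown, so keep the references in every run. Report the outcome as infection, because staining does not measure nitrogen fixation.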